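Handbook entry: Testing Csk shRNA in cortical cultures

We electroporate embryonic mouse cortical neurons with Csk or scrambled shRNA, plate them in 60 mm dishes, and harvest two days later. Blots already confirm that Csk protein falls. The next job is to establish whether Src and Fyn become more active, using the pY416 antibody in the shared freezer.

Csk works at the plasma membrane, yet Fyn also occupies perinuclear compartments containing little Csk. That unaffected pool probably dilutes the response, so whole-lysate pY416 may barely move.

1. Rock intact, paired cultures in 0.5 mg/mL sulfo-NHS-biotin in PBS for 30 minutes at 4°C, to label only surface proteins.
2. Wash twice with 50 mM glycine in PBS to quench the reagent.
3. Lyse in cold Tris-buffered saline with 1% Triton X-100 and protease and phosphatase inhibitors. **Omit SDS**, because the unlabeled kinases must stay attached to labeled partners.
4. Clarify and reserve some input as your reference.
5. Bind the remainder to streptavidin beads for an hour at 4°C, then wash to remove unbound kinase.
6. Blot eluates and inputs together for pY416 at fixed, unsaturated loads, so signals are comparable.
7. Divide each knockdown's pull-down/input ratio by its control's, and test replicates against one. An increase with steady input supports local activation.

Support for this approach rests on one shRNA, so run a pilot with a no-biotin control.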